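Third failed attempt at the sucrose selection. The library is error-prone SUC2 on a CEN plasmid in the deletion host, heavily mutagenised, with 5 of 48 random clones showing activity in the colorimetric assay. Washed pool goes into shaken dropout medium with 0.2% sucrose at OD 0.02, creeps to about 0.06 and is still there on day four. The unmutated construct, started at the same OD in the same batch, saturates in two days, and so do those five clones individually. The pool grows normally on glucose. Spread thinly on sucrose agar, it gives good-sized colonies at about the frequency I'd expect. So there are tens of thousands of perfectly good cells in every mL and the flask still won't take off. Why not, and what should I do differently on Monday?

Your inactive clones are very probably eating the sugar that the good ones release. Invertase works outside the cell membrane, and nearly all the glucose and fructose diffuses away before the producing cell can take it up. In a pure culture, the neighbours return the favour. In your pool, producers start at only about OD 0.002 and share their output with nine times as many nonproducers, so hexose stays too low for growth to take off. On agar, the sugar stays near the colony that made it.

On Monday, move the selection to plates. Even if you got the flask growing, it would enrich poorly because everyone shares the sugar. Spread washed cells on the sucrose dropout agar that already works, at about 1,000 to 2,000 cells per 15 cm plate, giving 100 to 200 positives each. Aim for threefold library coverage if practical, and try a few denser plates to see how far you can push it. Include wild-type and empty-vector plates. Pick early, at two to three days, and restreak on sucrose, since inactive neighbours grow as satellites. Rank clones with your colorimetric assay, as colony size is only a rough guide, and retransform the best plasmids to confirm them.

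Nonproducers don't always cut the final yield, and low producer density alone could also be enough to stall the flask. To find out, start the unmutated strain at OD 0.002, both alone and with empty-vector cells at 0.002 and 0.018, in 0.2% and 2% sucrose. If only the mixtures stall, competition is responsible. If the strain also stalls alone, there are too few producers even without competitors. Follow each flask to its plateau, allowing up to two weeks, since a mixture that looks stuck on day four may still catch up.

If the library is too large for thin plating, do a first round on crowded plates, scrape them and replate thinly. If you must use liquid, start at OD 0.2 to restore the producer density that you know works, or prime with about 0.01% glucose. Neither removes the competitors, so assay another 48 clones afterwards to see whether the active fraction has risen. Either way, go back to the original library stock rather than the stalled cultures.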